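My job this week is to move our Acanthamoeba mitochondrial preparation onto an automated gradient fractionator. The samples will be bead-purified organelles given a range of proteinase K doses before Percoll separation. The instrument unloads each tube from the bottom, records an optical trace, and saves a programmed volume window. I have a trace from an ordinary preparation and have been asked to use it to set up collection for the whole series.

A window copied from that trace could send my best material to waste. Undigested mitochondria stop at 25%/35%, but digested ones can reach 35%/50% while still intact. The likely cause is loss of buoyant fragments from other organelles. I might have guessed that shedding beads would lift the band, but beads do not alter the interface. With bottom unloading, I should expect the treated mitochondria to come out earlier.

Here is my sequence.

1. I will mix stock Percoll equally with double-strength buffer to give 50% in 0.28 M sucrose, making the lighter solutions with isotonic buffer. Each tube gets 2 mL of 50%, 2 mL of 35% and 4 mL of 25%. The bottom layer catches the shifted band.
2. I will wash out protease inhibitors and reserve a portion with no enzyme for every run.
3. I will digest for 10 minutes at room temperature, looking for a dose that cleaves surface proteins but spares those in the intermembrane space.
4. I will chill, add PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. After 6 minutes at 12,000 g, I will gently resuspend the pellets.
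5. I will load the gradients and spin in swinging buckets at about 42,000 g for 60 minutes at 4 °C.
6. Most importantly, I will program two separate windows of about 2 mL, one around each interface, and keep both at every dose.
7. I will dilute each fraction with 12 mL of isotonic buffer and pellet it at 15,000 g for 10 minutes.

An optical peak cannot identify its contents, so both windows need mitochondrial and contaminant markers, plus a protease protection check for integrity. Evidence for the shift covers only one strain. I will narrow the program only after our own treated and control tubes show where the mitochondria go.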